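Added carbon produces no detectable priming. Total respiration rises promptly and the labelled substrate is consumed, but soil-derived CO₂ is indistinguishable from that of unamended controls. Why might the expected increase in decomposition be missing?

The likeliest explanation is that priming really is small under these conditions. Microbes can consume an easy substrate without attacking more organic matter, especially when nutrients are plentiful or the native carbon is protected on minerals.

First check what you could have detected. Soil-derived CO₂ is calculated by difference, so when substrate dominates the flux, small errors can hide a 10 to 20% effect. If the confidence interval is that wide, use six or more replicates, verify the substrate's enrichment and choose a stronger label, around 3 to 5 atom%. Then plot each interval separately, because early suppression and later stimulation can cancel, and a run of a few days may finish before priming develops.

CO₂ can also miss a response in short incubations, particularly in nitrogen-poor soil, because microbes may respire the substrate while breaking down more organic matter for nitrogen. Compare gross nitrogen mineralisation in parallel amended and control jars by ¹⁵N pool dilution over 24 hours, since uptake hides production in net ammonium measurements. A rise suggests faster decomposition, though microbial turnover or selective use of nitrogen-rich compounds could also explain it.

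If both fluxes are precisely measured and flat, look at dose and nitrogen. A small pulse may not stimulate enzyme production, while abundant mineral nitrogen removes the incentive to obtain it from organic matter. I'd run four weeks with weekly additions at roughly 10, 50 and 100% of microbial biomass carbon, with and without nitrogen. Priming only at higher doses points to insufficient carbon, and priming that disappears with nitrogen supports nutrient mining. Include a soil known to prime, if you have one.

Should that also show nothing, report the null result with its confidence interval, as it is a legitimate finding.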